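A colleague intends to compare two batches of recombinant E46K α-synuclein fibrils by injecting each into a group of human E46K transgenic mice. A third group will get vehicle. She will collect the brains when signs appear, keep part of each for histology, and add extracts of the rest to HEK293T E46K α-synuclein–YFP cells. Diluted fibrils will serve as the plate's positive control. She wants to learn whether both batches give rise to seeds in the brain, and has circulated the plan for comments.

Taken at face value, her plate would say that neither batch produced seeds, even if both made the mice ill. Brain extracts from E46K mice given E46K fibrils do not raise the E46K reporter above background. Bright fibril control wells would make the error more convincing, although a response to recombinant material is no assurance of a response to brain.

The essential revision is to read the samples on full-length α-synuclein–YFP bearing E46K together with A53T, which does pick up these seeds. Borrowing a wild-type or A53T line, whether full-length or truncated in the case of A53T, will not help. It is possible that the extra mutation speeds aggregation enough to keep aggregates from being lost during cell division, but that is unproven, and she need not settle it.

She should first use her histology to identify brain that contains aggregates. Next she should precipitate that extract and vehicle-brain extract with phosphotungstic acid, and add both to the E46K, E46K,A53T, wild-type and A53T lines. On day four she should record total aggregate fluorescence per cell and judge each line against its own vehicle-brain wells. Something near ten times background is a reasonable expectation for the double mutant, but the figure is thinly supported and highly variable, so it should not become a pass mark. Should all four lines miss the confirmed brain, she needs to look into her extraction and cells before interpreting anything.

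She can then test both groups. Any negative brain should be stained for phosphorylated α-synuclein and have its detergent-insoluble pellet blotted for total α-synuclein, because seeds can be present without detectable phosphorylated protein.

The double mutant does not detect every seed, so a later experiment with another inoculum or host will need its own comparison. I recommend approving this one with E46K,A53T as the main reporter and confirmed brain as the positive control.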